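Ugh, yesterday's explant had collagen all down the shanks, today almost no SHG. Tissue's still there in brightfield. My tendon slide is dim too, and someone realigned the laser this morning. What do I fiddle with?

Check that the laser is properly mode-locked first. With the tendon dim too, your explant is almost certainly fine, and SHG depends on short pulses, so it can vanish while average power looks normal. Look at the mode-lock indicator or, better, a spectrometer: you want a smooth, broad spectrum without a narrow spike. If it's wrong, have whoever realigned it restore the lock. While you're there, confirm yesterday's wavelength and dispersion compensation, since a small wavelength shift can push SHG outside a narrow filter.

Next most likely is a clipped or off-centre beam. Measure power after the objective and compare it with any logged value at the same settings. Low power there with normal laser output, or a lopsided field on a uniform fluorescent slide, points to alignment. Ask the laser's trained user to walk the beam through the reference irises at low power, with eyewear, until it is centred on and fills the objective's back aperture.

That fluorescent slide is also your quickest way to split the problem. If it's dim, stay with the pulses and alignment. If it's as bright as usual, check that the SHG filter is at half the excitation wavelength and the detector gain is unchanged. For forward collection, refocus the condenser and open its diaphragm, which is easily left closed after brightfield. If a waveplate was touched, rotate the tendon through 90 degrees in steps. Recovering full brightness at a new angle suggests the polarisation has moved, so reset the waveplate.

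Do all this on the tendon, one change at a time, and don't turn up the power on the explant, because you could burn it when the pulses return. If the laser won't lock, call the service engineer and keep the explant fixed, in PBS at 4 °C, as collagen SHG survives fixation well. Once the tendon looks right, save an image with its power and settings as your check after future realignments.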